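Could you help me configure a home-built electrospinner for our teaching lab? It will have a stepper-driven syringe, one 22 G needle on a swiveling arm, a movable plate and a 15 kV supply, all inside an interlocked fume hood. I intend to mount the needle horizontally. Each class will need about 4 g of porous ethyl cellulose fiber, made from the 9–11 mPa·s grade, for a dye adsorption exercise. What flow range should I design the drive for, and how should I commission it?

Most builders would design for 0.1–1 mL/h and treat the first unstable jet as the upper limit, but that would leave you spinning solid fibers for about a day per class. Ethyl cellulose in aqueous ethanol does clog as the feed nears 10 mL/h, and it can spin fitfully at 30. At 100–150 mL/h, however, the cone retreats into the needle, and at 150 the jet is continuous. Nobody has pinned down why. Ten minutes at that rate provides about the 4 g you need, with no sheath fluid.

1. Size the syringe and motor to deliver 25 mL of viscous solution through your needle in ten minutes.
2. Swing the arm so that the needle points down, 20 cm above the plate. A horizontal needle gives clumped, poreless fibers at 30 mL/h and only the beginnings of pores at 150.
3. Make a 20% w/w solution in ethanol and water mixed 8:2 by weight.
4. Apply 15 kV with the air at about 25 °C and 40% humidity.
5. Collect for ten minutes at each of 1, 30 and 150 mL/h. Proceed to the last setting however untidy the middle one is, and check that the stepper doesn't stall.
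6. Dry the deposits, weigh them and take micrographs. Divide dry mass by polymer fed, expecting about half at 30 mL/h and four-fifths at 150. The fast fibers should be porous, around 6 μm across and somewhat weaker than slow ones.

Is success guaranteed on your machine? It isn't. The behavior holds for short runs of this recipe, but your drive has yet to prove itself, and a different needle or humidity would be new territory.

If fibers land wet or merged, verify the recipe and try 100 mL/h, with slow spinning ahead of class as the last resort. If the jet holds and you collect roughly 80% as separate, unbeaded fibers, fix the arm downward and adopt 150 mL/h.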